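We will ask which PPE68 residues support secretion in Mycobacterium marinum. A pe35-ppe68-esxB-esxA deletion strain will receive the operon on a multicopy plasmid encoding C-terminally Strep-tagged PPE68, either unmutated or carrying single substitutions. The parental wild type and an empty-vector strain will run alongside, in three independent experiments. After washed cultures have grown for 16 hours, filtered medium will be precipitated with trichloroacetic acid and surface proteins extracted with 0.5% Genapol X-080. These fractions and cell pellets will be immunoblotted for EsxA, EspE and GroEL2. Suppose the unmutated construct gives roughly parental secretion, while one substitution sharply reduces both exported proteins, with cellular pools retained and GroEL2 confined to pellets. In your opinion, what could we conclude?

My first question is whether the tag suits this protein. Small terminal tags were developed largely on soluble recombinant proteins, and they rely on a free end that does nothing important. PPE68 has to work with PE35, a chaperone and the ESX-1 machinery, so I can't assume that. But to explain this result, the tag would have to cripple secretion, and the unmutated protein, with the same tag on the same plasmid, restores roughly parental export. A defect that appears only when tag and substitution are combined is possible, but nothing here points to it.

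Reading secretion from filtered medium likewise works best for bacteria that stay intact and shed their exported proteins. M. marinum holds some substrates, notably EspE, on its surface, so a loss from the medium could simply mean greater retention. The Genapol extract covers that, since retained protein should accumulate there. Lysis or detergent damage large enough to create a sharp difference should also release GroEL2, which stays in the pellets. And because cellular EsxA and EspE persist, I can't blame a failure to make them or loss of the plasmid.

What I can't see is PPE68 itself. A single substitution can plausibly destabilise a protein enough to mimic its absence. That would change my explanation of why the residue matters, although the secretion defect would still be real.

I would conclude that, with the empty vector showing the expected defect, this substitution impairs PPE68's ability to support export of both EsxA and EspE. The residue matters for ESX-1 secretion in this complementation system, whether through folding, stability or an interaction. An anti-Strep blot of the pellets would help separate those explanations before I claimed a specific contact, but the basic conclusion stands without it.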